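When you octanoylate purified His-tagged E. coli GcvH in vitro, the product runs visibly ahead of the apo protein on 12% SDS-PAGE, despite gaining only 126 Da on about 16 kDa. Rejecting SDS-PAGE on mass grounds costs you a simple readout, and expecting an upward shift invites you to misread the bands. A 12% native gel also shows the product, but the two forms are more distinct on SDS-PAGE.

The cause of the shift is unknown. It is not cleavage, because mass spectrometry shows the ordinary gain of one octanoyl group.

Expect the shift with LipB using either octanoyl-CoA or octanoyl-acyl carrier protein (ACP), and with mouse LipT2 using octanoyl-CoA. It is not established for untagged or lipoylated GcvH, other acceptors, other acyl chains or other gel percentages. In those cases, first run unmodified protein, product and a 1:1 mixture side by side, and use the gel if the mixture gives two acceptor bands, not counting enzyme or ACP. If it gives one, confirm by intact mass that product formed, then try HPLC or native PAGE.

One way to run the reaction is to incubate 5 µM LipB, 25 µM GcvH and 75 µM octanoyl-CoA in 50 mM Tris-HCl, pH 8.0, and 200 mM NaCl for two hours at 30 °C. Quench in SDS loading buffer at 1× final and store at −20 °C.

If the donor is octanoyl-ACP, include reference lanes for it and for the holo-ACP that the reaction releases. E. coli octanoyl-ACP runs at about twice its true mass on SDS gels, close to the mass of tagged GcvH. Native PAGE remains the better choice for distinguishing the apo, holo and octanoyl forms of ACP itself.

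The gel gives a qualitative answer. To estimate the fraction modified from band intensities, calculate lower / (upper + lower) and calibrate against known mixtures. For kinetics, one option is to quench in 0.1% trifluoroacetic acid, run C18 reversed-phase HPLC with an acetonitrile gradient and integrate at 220 nm. Apo-GcvH elutes before the product.

To see whether your tagged GcvH has been octanoylated, run the quenched reaction on 12% SDS-PAGE beside apo-GcvH and a no-enzyme control, and read the lower, enzyme-dependent GcvH band as product.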